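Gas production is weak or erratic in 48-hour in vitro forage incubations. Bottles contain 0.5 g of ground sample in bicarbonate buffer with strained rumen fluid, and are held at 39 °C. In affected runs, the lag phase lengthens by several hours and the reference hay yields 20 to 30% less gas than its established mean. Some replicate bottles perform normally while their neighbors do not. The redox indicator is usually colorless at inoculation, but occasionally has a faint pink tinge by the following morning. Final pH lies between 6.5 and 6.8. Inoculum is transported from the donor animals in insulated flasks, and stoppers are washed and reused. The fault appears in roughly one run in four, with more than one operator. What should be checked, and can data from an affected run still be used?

Check the reused stoppers first. Poor seals let gas out and oxygen in, which would explain both the overnight pink tinge and failures beside normal bottles. The final pH makes buffer failure unlikely.

- Stoppers harden and leak after repeated punctures. Pressurize sealed bottles with air to their usual working pressure and submerge them to look for bubbles. Replace suspect stoppers with new butyl ones, and inspect rims and crimps.
- Chilled or aerated inoculum is next, particularly if every bottle in a run has a long lag. Fill prewarmed flasks completely, record arrival temperature, and aim to inoculate within 30 to 60 minutes. Pool two or three donors at a fixed time relative to feeding.
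- Uneven dispensing or marginal reduction can also affect individual bottles. Keep the inoculum stirred at 39 °C under CO2, flush each headspace, and make the reducing agent fresh.

To separate these, run reference hay with old and new stoppers, each with promptly used inoculum and inoculum held for the longest usual transport time. Use about five bottles per combination, plus blanks, and record filling order. Scatter confined to old stoppers implicates the seals, while uniformly longer lags implicate inoculum handling. Because the fault is intermittent, include stoppers from failed bottles. If it persists, check for detergent residue and cold spots in the incubator.

A run with reference hay 20 to 30% low should be repeated. Scaling to the standard won't rescue it, because bottles are affected unequally and the kinetics have changed. Normal-looking bottles from that run are suitable only for provisional screening. Where the standards and blanks pass, isolated pink or demonstrably leaking bottles can be excluded under a rule set beforehand, provided at least two agreeing replicates remain. Placing reference bottles at the start, middle and end of filling makes that decision easier.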